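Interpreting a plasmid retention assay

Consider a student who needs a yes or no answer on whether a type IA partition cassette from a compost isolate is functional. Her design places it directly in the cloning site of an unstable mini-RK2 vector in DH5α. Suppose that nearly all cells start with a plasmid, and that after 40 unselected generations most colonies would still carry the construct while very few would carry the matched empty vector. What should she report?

She should report that the cassette stabilizes the plasmid. The calculation is the ordinary one: at each sampling time, divide the plasmid-bearing colonies by all colonies scored, then compare construct with control. Similar starting fractions show that neither had a head start, and rapid loss of the empty vector shows that the backbone cannot account for the difference.

More elaborate construction becomes relevant when a cassette appears to do nothing. The RA3 cassette between lac operators, for example, fails to stabilize mini-RK2 in E. coli unless lacIq is present on the backbone. For that reason, an apparently inactive type IA cassette deserves another test with operators and lacIq before it is dismissed.

Here, however, the directly cloned cassette already keeps the plasmid in most cells. There is no negative result to explain, and the student needs only to know whether it works. Adding operators and a repressor gene would not change that answer. She should keep the plain construct, present the two retention curves, and record the cassette as functional.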